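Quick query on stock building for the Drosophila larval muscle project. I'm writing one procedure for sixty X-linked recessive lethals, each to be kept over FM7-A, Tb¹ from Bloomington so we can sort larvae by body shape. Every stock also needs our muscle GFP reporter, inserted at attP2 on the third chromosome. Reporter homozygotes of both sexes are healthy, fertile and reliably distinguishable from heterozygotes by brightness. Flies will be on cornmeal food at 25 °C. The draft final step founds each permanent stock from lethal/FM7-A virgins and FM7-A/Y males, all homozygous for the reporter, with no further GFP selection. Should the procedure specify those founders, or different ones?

Two things must persist in each stock: the reporter on the third chromosome and the lethal on the X. If every founder is homozygous at attP2, no reporter-free third chromosome exists to spread, even if GFP carries a slight cost. Homozygotes are healthy, fertile and reliably recognised, so neither a third-chromosome balancer nor continued GFP selection would add anything.

Tb ordinarily lies on the third chromosome, which might suggest a conflict with the reporter. Here, however, Tb¹ is a transgene on the X balancer, so body shape follows the X independently of attP2. The cross yields lethal/FM7-A and FM7-A/FM7-A daughters, together with FM7-A/Y and lethal/Y sons. Apart from rare nondisjunction products, only the mutant males are non-Tubby, and every larva has the same reporter dose. Virgin mothers exclude stored sperm that could reintroduce an unmarked X or a reporter-free third chromosome.

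Retention of the lethal depends on the balancer-homozygous daughters. This balancer derives from FM7a, which lacks the female-sterile singed allele of FM7c, so those daughters cannot be assumed sterile. If they bred as well as their sisters, the carrier fraction among females would halve each generation. Balancer homozygotes are usually weaker, but the lethal persists unaided only if their reproductive output is less than about half that of carriers, which is not assured across sixty lines. Choosing other founders with this balancer would not help, since the homozygotes reappear. Carriers are easily recognised, though, by their kidney-shaped heterozygous Bar eyes, compared with the narrow eyes of homozygotes.

Specify the founders as drafted: lethal/FM7-A virgins and FM7-A/Y males, all homozygous for the reporter, with no further GFP selection. The reporter is virtually certain to stay fixed. Because fertile balancer-homozygous females pose a risk of gradually displacing the lethal, add one maintenance instruction: set up each generation with females that have kidney-shaped, heterozygous Bar eyes.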